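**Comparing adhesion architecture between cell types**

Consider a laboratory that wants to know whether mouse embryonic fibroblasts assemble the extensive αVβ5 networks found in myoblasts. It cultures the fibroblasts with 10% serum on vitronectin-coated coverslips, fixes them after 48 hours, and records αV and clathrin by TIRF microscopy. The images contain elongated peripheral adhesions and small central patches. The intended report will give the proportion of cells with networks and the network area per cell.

A fair test requires a surface on which networks have time to develop. Even C2C12 myoblasts take some ten days to form large ones on vitronectin, so their absence after two means little. Fibrillar collagen I shortens the wait to between one and three days.

1. Blend ice-cold collagen I (3–4 mg/mL, eight volumes) with 10× DMEM and 10× reconstitution buffer (one volume each). The mixture should contain about 26 mM bicarbonate and 20 mM HEPES at pH 7.4.
2. Centrifuge it at 4 °C and 9,000 g for 3 minutes.
3. Apply a very thin coat to chilled coverslips and rest them on ice for 5 minutes.
4. Gel for 30 minutes at 37 °C in 5% CO₂, and add cells before any drying.

Networks are recognized as interconnected regions with αV and stonin1 but no paxillin. Clathrin occupies only a minority of their area and is quantified separately.

The collagen effect is unexplained and supported mainly by example images. Score fibroblasts on both substrates at 24, 48 and 72 hours, with C2C12 cells alongside.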